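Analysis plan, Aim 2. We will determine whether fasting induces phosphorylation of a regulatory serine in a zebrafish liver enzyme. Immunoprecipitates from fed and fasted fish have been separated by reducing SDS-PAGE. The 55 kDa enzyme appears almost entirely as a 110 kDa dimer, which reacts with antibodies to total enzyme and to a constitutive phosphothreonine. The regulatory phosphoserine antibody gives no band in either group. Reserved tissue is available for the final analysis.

The enzyme is still a dimer after exposure to SDS and reductant. Such an assembly can conceal one phosphosite on a blot while displaying another, so the phosphothreonine signal does not validate the phosphoserine negative. The primary readout will therefore be phosphoserine on deliberately released monomers.

Fresh immunoprecipitates, made with phosphatase inhibitors, will be divided equally. One aliquot will receive routine preparation. The others will be held in reducing 2× SDS loading buffer at 95°C for 5, 15, 30 or 60 minutes. These times are provisional, and degradation or aggregation will prompt longer, cooler incubations. We will adopt the gentlest condition that nearly eliminates the dimer while increasing the 55 kDa band.

Routine and dissociated aliquots from both groups will be blotted together for total enzyme and phosphoserine. A phosphatase-sensitive signal that emerges with the monomer will support masking, which has been little studied and cannot be assumed here. We will report the site as undetected only if conversion succeeds and an identically heated positive control remains detectable. Site occupancy will not be estimated.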